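A peptide with four uncut trypsin sites is invisible to a mass spectrometry search that allows only two. Rapid, hot digests of bacterial proteins contain many such long fragments, so identifications fall while the reported peptides look well digested. A limit suited to ordinary cases conceals its own exceptions.

**Worked case**

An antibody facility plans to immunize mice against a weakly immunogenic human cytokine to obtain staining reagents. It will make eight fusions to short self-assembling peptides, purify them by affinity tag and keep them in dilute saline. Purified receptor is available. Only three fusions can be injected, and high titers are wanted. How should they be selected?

Here too, whatever falls outside the initial limit will never be scored. A particle requirement would act as the search setting, with the mice doing the scoring. The facility could lose its best immunogen and blame the peptide for failing.

Undetectable assembly is no reason to drop a fusion: one that looks monomeric by dynamic and multi-angle light scattering can raise much higher titers than unfused antigen. Whether this holds for the cytokine needs testing. Keep all pure, soluble, adequately expressed fusions that bind receptor. Compare their dissociation with the unfused cytokine's over fifteen minutes, in about six replicates, counting slower release as a tentative advantage. Inject three varied constructs, including an apparent monomer, beside a matched unfused control.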